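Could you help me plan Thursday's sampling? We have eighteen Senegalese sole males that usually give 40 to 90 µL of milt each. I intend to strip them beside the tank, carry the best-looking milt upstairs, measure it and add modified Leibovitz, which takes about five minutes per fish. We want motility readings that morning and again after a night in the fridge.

Put the Leibovitz in the syringe before you lift each fish. Even good-looking sole milt usually carries urine, which seems to set the sperm off early, so those five minutes would lower both your morning and overnight readings.

Load a 1 mL syringe with 160 µL, four times your lowest expected yield, and bring the liquid to the tip. Massage the testes gently, press along the ducts towards the pore, and take up each drop as it emerges, mixing gently. Include the first drop and any watery ones, since they hold usable sperm.

Only then should you measure. If the syringe reads 230 µL, you have 70 µL of milt and need another 120 µL of extender to reach four parts to one. Carry the tube upstairs over ice and store it at 4°C.

Activate 1 µL in about 20 µL of seawater and score at 30 seconds, in triplicate. Expect a decline within six hours regardless. On Friday, report both the proportion of samples still moving and the motility among those.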